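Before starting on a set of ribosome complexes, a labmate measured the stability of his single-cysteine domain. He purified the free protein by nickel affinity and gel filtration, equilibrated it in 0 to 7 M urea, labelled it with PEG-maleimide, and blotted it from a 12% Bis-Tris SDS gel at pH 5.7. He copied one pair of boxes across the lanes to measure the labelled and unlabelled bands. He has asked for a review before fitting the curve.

His approach is sound. Copied boxes become a concern on this type of gel when the sample is peptidyl-tRNA, which can run faster after incubation at intermediate urea concentrations. That shift depends on the attached tRNA. He loaded a purified free protein, so the shift is not expected, and an RNase A control would have nothing to remove. He can carry on with the ordinary analysis.

1. He should confirm that he equilibrated the samples for at least two hours at 10 °C, labelled with 2 mM PEG-maleimide for ten minutes, and quenched with excess DTT. The cysteine must be buried in the folded domain for labelling to report unfolding.
2. He should choose an exposure within the linear range, keep his two rows of boxes, and subtract local background. The usual glance to see that the gel ran straight is enough. An unexpected lower band would call for the normal checks for degradation.
3. For each lane, he should calculate f = labelled/(labelled + unlabelled). Taking the ratio within a lane cancels modest loading differences.
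4. He should fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT]. Here a is the folded baseline, b is the amplitude, C is the midpoint, m is the denaturant dependence, R is the gas constant and T is the absolute temperature.
5. He can include the whole concentration range. The cutoff near 3 M guards against ribosome dissociation, and his samples contain no ribosomes. Provided both baselines are well defined, he can let m vary in the fit.
6. He should report the unfolding free energy as mC, with its uncertainty, and compare it with a circular dichroism titration in the same buffer at the same temperature. Agreement supports using cysteine labelling as a measure of this domain's folding.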